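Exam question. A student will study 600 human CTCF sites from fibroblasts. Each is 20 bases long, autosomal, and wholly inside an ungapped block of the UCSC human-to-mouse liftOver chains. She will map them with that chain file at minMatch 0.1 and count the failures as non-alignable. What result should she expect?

Model answer. Treating one search's failures as absences normally exaggerates absence, since every search loses some true matches. With unselected human peaks, the chains omit many mouse orthologues, and an independent multispecies alignment must also fail before a peak is called non-alignable.

That error requires intervals which the chains leave out. Each of these sites lies within an aligned block of the very file being used, so all its bases already have mouse positions. There are no omissions for another source to repair. She should run liftOver alone as planned, expect all 600 sites to map, and report that none in this set is non-alignable.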